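How can an enzyme that accepts one sugar appear to consume three? When the sugars were made by an interconverting enzyme, traces of it probably survive filtration and turn the other two into the accepted form. A step that removes nearly all of an activity can leave enough to change the answer.

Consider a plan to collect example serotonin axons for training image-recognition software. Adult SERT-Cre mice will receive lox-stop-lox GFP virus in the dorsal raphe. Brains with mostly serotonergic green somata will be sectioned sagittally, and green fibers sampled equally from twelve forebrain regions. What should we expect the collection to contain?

Its purity rests on one barrier, and even a good barrier passes something when much is held behind it. For the filter, read the stop cassette; for the escaping enzyme, read GFP made in the raphe's numerous non-serotonergic neurons. The software would learn their axons as serotonergic.

Expect mostly correct examples with some impostors. The proportion cannot be deduced from the analogy, but for these vectors it is roughly 1–10% of labeled ascending axons, varying between mice. Neither a reassuring soma count nor a change to FLEX excludes leak. Co-stain all twelve regions for serotonin and its transporter, and accept a field and its examples only where either stain coincides with the GFP fibers over successive confocal planes.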